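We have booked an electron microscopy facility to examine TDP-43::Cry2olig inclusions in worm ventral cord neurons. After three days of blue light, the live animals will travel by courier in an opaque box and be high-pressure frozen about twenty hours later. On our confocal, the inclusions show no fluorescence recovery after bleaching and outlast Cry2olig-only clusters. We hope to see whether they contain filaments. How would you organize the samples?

The usual practice is to induce at home and ship, but that assumes immobile inclusions will survive the journey. They can remain immobile through six dark hours and still disappear near twelve, leaving predominantly nuclear fluorescence afterward. You could spend weeks sectioning neurites with nothing to find.

Take the lamp to the facility and finish induction there. Freeze promptly, within six hours at most, and check siblings by fluorescence as you load the carriers.

If shipping is unavoidable, rehearse it first. Reports from different groups conflict, and stronger expression may extend that approximate lifetime.

1. Box separate plates for 0, 1, 6, 12, 16, 20 and 24 hours, including Cry2olig-only controls. View each once, as blue excitation can induce new clusters.
2. Obtain mean counts per fixed neurite length for illuminated (N) and age-matched unilluminated (D) worms.
3. Compute R(t) = [N(t) − D(t)] / [N(0) − D(0)], and inspect intact neurons for nuclear signal.

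Ship only if R is still near one at twenty hours. Otherwise, your micrographs will describe recovery.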